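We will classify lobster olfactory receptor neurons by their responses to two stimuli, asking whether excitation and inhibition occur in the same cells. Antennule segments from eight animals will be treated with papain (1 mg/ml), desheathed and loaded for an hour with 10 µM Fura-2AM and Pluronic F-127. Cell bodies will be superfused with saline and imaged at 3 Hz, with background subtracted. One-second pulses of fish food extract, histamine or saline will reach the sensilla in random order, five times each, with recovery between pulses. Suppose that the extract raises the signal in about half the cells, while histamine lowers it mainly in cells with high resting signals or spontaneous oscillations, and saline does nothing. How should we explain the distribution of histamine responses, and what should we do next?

My first thought is that a fall in calcium needs somewhere to fall from. Somatic calcium broadly tracks recent firing, so silencing an active neuron should lower it, whereas hyperpolarising a quiet one may change almost nothing. Lobster olfactory receptor neurons have histamine-gated chloride channels, which would suit this pattern even if sensitivity were widespread.

I do wonder whether calcium is too slow and indirect a readout. At 3 Hz I would lose individual spikes and perhaps brief pauses. But to spoil this classification, responses would have to be too short to register or appear with the wrong sign. Calcium integrates firing over seconds, and the supposed rises and falls are visible and absent with saline. I would expect blurred timing and some missed weak responses, with the direction intact.

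Could oscillating cells just be caught on a downswing, or bright cells be damaged ones that are fading? Either would have to happen preferentially after histamine. With randomised pulses, the same declines should follow saline, and they do not. Repeated responses with recovery also argue against dying cells.

I would therefore read the distribution as histamine suppressing ongoing activity, with inhibition detectable mainly where there is activity to suppress. Cells that rise with extract and fall with histamine show that both responses occur in one neuron, while quiet nonresponders remain unclassified for inhibition. Next I would tabulate that overlap, then compare a submaximal extract pulse with and without histamine in the same cells, especially the quiet ones. Mildly raised potassium could supply background activity in cells that ignore the extract. I expect this to reveal inhibition in many previously silent cells, and loose-patch recordings from a few would confirm that the decreases reflect reduced firing.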